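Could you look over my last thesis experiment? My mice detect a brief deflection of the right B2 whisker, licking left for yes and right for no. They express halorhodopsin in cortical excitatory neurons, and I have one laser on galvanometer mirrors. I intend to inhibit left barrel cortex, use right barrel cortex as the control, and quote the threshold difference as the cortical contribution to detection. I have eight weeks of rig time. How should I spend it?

Add trials that silence both barrel cortices at once, and build your estimate around them. Silencing the left alone can tilt your mice toward "no", while silencing the right alone can tilt them toward "yes", even with the whisker still. Your threshold difference would include both tilts. Even against laser-off trials, the contralateral threshold rise could be several times what remains once balance is restored.

1. Begin by mapping B2 in each hemisphere.

2. Assign 12% of trials each to left, right and bilateral silencing, 10% to light off the brain, and 54% to no laser. This split is sensible but untested. Give every condition all amplitudes, including zero, with plenty near threshold.

3. Alternate the beam rapidly between two spots, blanking it in transit. On unilateral trials, park the second spot off the brain so that each cortical site always gets the same dose. Record to confirm comparable suppression, since surviving activity could preserve performance.

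4. Fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) separately by condition. Your threshold is −b0/b1, which blends bias (b0) with sensitivity (b1). Report both, along with false alarms and d′ = z(hit rate) − z(false-alarm rate) at each amplitude. Use the variation among your pilot mice to choose a cohort that can resolve a small bilateral effect.

5. Compare everything with no laser. Pure sensory loss predicts little change from right-side silencing and a bilateral deficit at least as large as the left-side one. Imbalance predicts opposite shifts in b0 and false alarms that vanish bilaterally. You may find both. Once bias has cancelled, quote the remaining bilateral sensitivity loss.

6. Train some mice with the ports reversed, to learn whether any bias follows the answer or the lick direction.

Protect the time for step 5. The supporting evidence is limited and other groups' findings vary, so your thesis needs to show whether cancellation occurs on your rig.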